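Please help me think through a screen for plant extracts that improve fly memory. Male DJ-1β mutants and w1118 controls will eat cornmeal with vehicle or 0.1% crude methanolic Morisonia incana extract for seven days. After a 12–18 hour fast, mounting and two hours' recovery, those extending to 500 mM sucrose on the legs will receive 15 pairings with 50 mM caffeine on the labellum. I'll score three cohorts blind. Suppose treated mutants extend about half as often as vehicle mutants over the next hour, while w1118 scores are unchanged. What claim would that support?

Less extension after pairing is the direction expected for better aversive memory. Could a week of extract instead dull sweetness or sharpen bitterness? Every trained fly must first respond to sucrose after that week, which excludes a major loss of sugar sensing. A general taste shift large enough to halve responses should also lower w1118 scores, provided they aren't already near zero. A taste change confined to mutants remains possible, but that is a question for characterising the hit.

If the three cohorts agree, you can call the extract a screening hit that improves one-hour aversive taste memory performance in male DJ-1β mutants, with no detectable effect in w1118.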